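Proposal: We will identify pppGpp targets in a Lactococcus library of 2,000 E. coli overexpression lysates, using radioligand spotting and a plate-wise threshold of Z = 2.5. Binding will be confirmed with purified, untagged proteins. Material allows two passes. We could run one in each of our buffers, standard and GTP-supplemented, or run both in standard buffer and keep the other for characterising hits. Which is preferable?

Review: Many readers will fear tag artefacts, but confirmation with untagged protein answers that.

More consequential is that only high scorers receive another kind of test. Whenever admission depends on a strong typical signal, real but inconspicuous cases go uncounted. Fly mutant screens show this: a line missing its protein can look normal by PCR, and is recognised only if every line is stained.

In your second design, selective binders risk that fate. GTP-binding proteins capture pppGpp too, probably raising background and plate variation, so your list could underrepresent the most specific targets. Repetition might recover some, but would reproduce the interference.

I recommend the first design, since GTP can reveal targets that standard buffer leaves below threshold. Support for this is still narrow, so promise no particular yield. Specify all 2,000 lysates with and without 100 µM GTP, with independent Z calculations. State that exceeding 2.5 in either condition earns follow-up, because demanding both would discard the proteins that each pass alone finds.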